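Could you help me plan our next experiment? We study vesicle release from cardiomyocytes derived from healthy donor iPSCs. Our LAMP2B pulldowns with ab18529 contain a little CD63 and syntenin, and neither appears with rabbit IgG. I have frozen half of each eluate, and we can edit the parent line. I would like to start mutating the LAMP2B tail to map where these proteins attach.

An ab18529 pulldown can contain substantial LAMP2A, which associates with CD63 and Alix, so your weak bands may reflect that isoform despite clean IgG lanes. You could end up mutating the wrong tail.

Thaw your eluates and blot for LAMP2A using ab18528, because this behavior is documented in only one cell line. If you find it, delete exon 9A, differentiate the cells and precipitate again. Make sure the inputs retain LAMP2B, CD63 and syntenin. Begin mapping only for partners that still come down, and that drop out of a LAMP2B-null control.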